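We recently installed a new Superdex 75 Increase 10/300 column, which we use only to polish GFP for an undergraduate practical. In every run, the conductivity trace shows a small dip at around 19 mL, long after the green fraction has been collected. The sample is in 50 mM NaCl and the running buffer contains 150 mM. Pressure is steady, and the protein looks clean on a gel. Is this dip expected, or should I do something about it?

Yes, the dip is expected, and you don't need to do anything about it. It is your sample buffer coming off the column. Salt ions are small enough to enter essentially all the pores in the resin, so they emerge near the total liquid volume, at around 19 to 20 mL on this 24 mL column. Your sample contains less salt than the running buffer, so the conductivity drops briefly as it passes. The GFP ran ahead and was collected in the 150 mM buffer.

Carry on as you are, letting each run continue for at least one full column volume so that the conductivity is back at baseline before the next injection. A small UV blip at the same position is also normal.

If you would like to use the dip in the practical, it makes three good teaching points:

1. It shows buffer exchange happening, since the students can see that the protein and its original buffer leave the column separately.
2. It marks the end of the separation range, so anything eluting well after it is interacting with the resin.
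3. It can be predicted and tested. A sample in running buffer should give almost no dip, while one in 300 mM NaCl should give a peak in the same place.

While the column is new, save a trace as a reference. With the same sample volume and flow rate, the dip's position and shape give you a free check on the packing in later years.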